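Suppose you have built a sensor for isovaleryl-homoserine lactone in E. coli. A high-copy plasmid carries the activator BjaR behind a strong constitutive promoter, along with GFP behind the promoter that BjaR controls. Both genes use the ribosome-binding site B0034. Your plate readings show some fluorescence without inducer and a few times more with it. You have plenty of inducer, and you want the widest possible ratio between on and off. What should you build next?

Readings like these can reflect an enormous surplus of activator, which drives transcription without ligand and can even depress induced output. Keeping translation strong to guarantee induction can therefore hurt you twice. Start by cutting BjaR translation about a hundredfold with B0033, try something weaker alongside it, and leave GFP translation strong. Expect severalfold less leak and quite possibly brighter induced cells. You pay first with a higher half-maximal concentration, or EC50, so remeasure it and supply ten to twenty times that amount. The evidence is narrow, so run your original construct for comparison.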